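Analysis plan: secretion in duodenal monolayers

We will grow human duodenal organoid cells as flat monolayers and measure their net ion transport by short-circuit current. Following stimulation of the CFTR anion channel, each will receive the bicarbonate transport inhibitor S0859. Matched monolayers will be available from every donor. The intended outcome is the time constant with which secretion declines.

S0859 briefly raises current before lowering it in human bronchial cultures. Should duodenal cells share that behavior, fitting from addition would merge opposing responses.

We will therefore compare S0859 with solvent in CFTR-blocked monolayers. If these match and test traces lack an early rise, we will fit normally after mixing. Otherwise, we will time any transient and try fitting beyond it. Blocked traces ending below baseline contain real inhibition and will not be subtracted.

As this workaround is provisional, we will also refit starting later. We will report the time constant unless it shifts or the transient spans most of the decline, in which case we will report plateau inhibition.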